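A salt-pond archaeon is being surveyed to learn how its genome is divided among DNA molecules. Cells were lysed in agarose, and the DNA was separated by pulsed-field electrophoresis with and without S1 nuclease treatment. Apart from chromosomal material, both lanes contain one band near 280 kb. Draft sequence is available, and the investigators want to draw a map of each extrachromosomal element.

Consider what feeds the band. Among elements near this size, let L count the linear ones, M the circles that band here untreated, and R the circles retained in the well. The untreated band contains L + M elements. S1 opens circles, so the treated band contains L + M + R.

Whenever L + M is at least one, both lanes show a band, whatever R is. Position therefore supplies only a minimum count. Intensity cannot solve for R, since it also depends on copy number and loading.

The retained elements differ in where they lie before treatment. It follows that we must blot both lanes with their wells and use a probe unique to each candidate replicon in the assembly. Members of R move from well to band after S1, whereas members of L and M mark both bands.

Separating L from M requires geometry. One cut leaves a ring as one full-length fragment but divides a line into two shorter ones. Choose a single cutter far from any putative ends, since a near-terminal cut would leave a linear molecule looking almost full length.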